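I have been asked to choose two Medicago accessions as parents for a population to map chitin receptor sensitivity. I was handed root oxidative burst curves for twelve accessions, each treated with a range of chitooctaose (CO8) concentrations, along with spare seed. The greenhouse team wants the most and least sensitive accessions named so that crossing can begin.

A quick ranking could have us mapping CO8 destruction instead of perception. Medicago chitinases can consume roughly half the dose in 10 minutes, so my "insensitive" parent might simply digest it faster.

Before choosing, I will repeat the curves, giving roots 30 minutes in 1 mM acetazolamide to inhibit those enzymes. Secretion continues, so I need that concentration alongside the CO8 too. I expect larger bursts than in parallel solvent controls. I will compare both sets of half-maximal doses and choose using the protected values, remembering that some loss persists.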